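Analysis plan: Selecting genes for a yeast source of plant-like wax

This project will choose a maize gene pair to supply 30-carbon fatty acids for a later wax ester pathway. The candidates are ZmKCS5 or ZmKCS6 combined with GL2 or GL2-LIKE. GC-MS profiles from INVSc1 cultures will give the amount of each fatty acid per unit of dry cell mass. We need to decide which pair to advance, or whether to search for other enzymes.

Selection will rest on cultures of this wild-type diploid expressing both genes from GPD on high-copy plasmids, grown in selective glucose medium at 30°C for 72 hours. These pairs make 30:0 under those conditions. Profiles from 48-hour GAL1 inductions in galactose will not be used to reject candidates. That protocol approximately doubles existing very long chain fatty acids without passing 28:0, so it would eliminate every pair and prompt a needless enzyme search.

Each batch will contain empty-vector and single-gene controls, plus a control extract spiked with a trace of 30:0. If the spike is undetectable, we will correct the measurement and rerun the batch.

We will analyze chain length and quantity separately. A pair will qualify when it produces 30:0 that is absent from all its controls. Qualifying pairs will be ranked by mean 30:0 per unit of dry mass, because a large total could consist mostly of chains too short for our wax.

The leading pair will be confirmed in diploid BY4743 under the same GPD conditions and then advanced to wax ester pathway construction.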